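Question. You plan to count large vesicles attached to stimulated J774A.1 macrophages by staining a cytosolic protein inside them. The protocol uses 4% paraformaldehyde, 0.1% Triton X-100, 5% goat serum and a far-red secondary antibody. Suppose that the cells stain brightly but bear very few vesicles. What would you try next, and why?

Model answer. The count requires lightly anchored surface objects to outlast an extraction. Extractions remove more than intended, beginning with whatever is least secure, which then seems never to have been there. Similarly, splitting ribosomes by withdrawing magnesium releases some of their own proteins, making true components look unassociated.

Here, Triton can remove vesicles while sparing the cells, so bright cells with bare surfaces don't establish low secretion.

I would reduce the detergent before changing the stimulus, since as little as 0.01% SDS with 0.004% Triton detaches fixed vesicles. I would permeabilize for 8 minutes at room temperature in PBS containing 0.0015% SDS and 0.0006% Triton, give one gentle wash, and continue without detergent. Because about half may be lost even so, I would present the counts as minimum values.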